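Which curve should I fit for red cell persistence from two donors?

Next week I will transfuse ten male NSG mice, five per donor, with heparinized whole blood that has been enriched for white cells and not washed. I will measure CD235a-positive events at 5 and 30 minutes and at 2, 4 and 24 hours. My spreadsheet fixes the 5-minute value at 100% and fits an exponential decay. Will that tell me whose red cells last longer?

It probably won't, because your points are likely to rise while your model can only fall. A share of the transfused cells will have left circulation before the 5-minute draw. With your product they appear to come back, pushing readings beyond 100% across the next 2–4 hours, although little will be left at 24. A donor with a larger rebound could look like a donor with hardier cells.

The most useful change is to leukoreduce both donations and inject packed red cells, about one billion in 200 µl, into mice of similar weight. Keep doses equal, because smaller ones clear disproportionately fast. Draw the first sample at a fixed 2–3 minutes.

Also put about 20 µl of washed fluorescent mouse erythrocytes in each dose, and calculate recovery = (human ÷ tracer in blood) ÷ (human ÷ tracer injected). Compare any fitted half-life with where your points actually cross 50%.

If you must keep whole blood, plot the rise as observed. Its height is too poorly established to subtract with a correction factor.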